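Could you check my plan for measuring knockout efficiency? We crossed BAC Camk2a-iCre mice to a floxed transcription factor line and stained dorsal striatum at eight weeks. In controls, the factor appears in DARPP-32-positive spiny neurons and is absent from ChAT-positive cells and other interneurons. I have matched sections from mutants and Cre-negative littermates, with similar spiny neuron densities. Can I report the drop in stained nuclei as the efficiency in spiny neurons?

Yes, report it that way. Count positive nuclei per square millimeter blind to genotype, average within each mouse, and calculate efficiency as 1 minus the mutant-to-control ratio. This driver also recombines in most striatal cholinergic interneurons, which changes the interpretation when those cells supply some of the stained nuclei. Your controls show that they supply none, so their recombination cannot alter this count and you need no reporter cross. Because spiny neuron density is preserved, the decrease reflects protein loss from surviving spiny neurons.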